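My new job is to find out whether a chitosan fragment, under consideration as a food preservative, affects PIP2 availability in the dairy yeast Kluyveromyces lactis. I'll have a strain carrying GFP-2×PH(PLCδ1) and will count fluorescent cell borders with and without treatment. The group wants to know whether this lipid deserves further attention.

Unchanged borders wouldn't settle it. In Saccharomyces cerevisiae, neomycin spares the signal normally but diminishes it after partial PIP2 depletion. I should check for that here, with both species and compound being different.

I'll try lowering PIP2 with myristoylated p110α, keeping a kinase-dead comparison. Both strains get vehicle, chitosan or neomycin, and I'll judge live cells against their own vehicle.

Even neomycin's pattern could reflect either probe competition or leaky, fragile cells, so I couldn't infer sequestration. PIP2 stays on our agenda until I've tested depleted cells.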